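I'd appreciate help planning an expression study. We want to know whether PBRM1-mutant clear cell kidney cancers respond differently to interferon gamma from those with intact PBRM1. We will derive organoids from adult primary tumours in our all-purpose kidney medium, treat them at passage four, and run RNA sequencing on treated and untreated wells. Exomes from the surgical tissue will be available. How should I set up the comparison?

Start by changing the derivation medium, because the comparison depends on each culture being the cancer you have labelled it as. Normal kidney cells have intact PBRM1, and their expansion in a supposedly mutant line could hide a difference or create a false one.

Keep EGF at a starting concentration of 50 ng/mL, since almost all these tumours require it, and exclude R-spondin1 and A83-01 from the outset. Clear cell organoids form without them, while normal kidney organoids grow worse when deprived of either. An all-purpose recipe containing them risks favouring the cells you don't want.

Use tumour-rich pieces, and select a VHL mutation or 3p loss from each exome. At passage two or three, compare its level in culture with the tissue, and verify PBRM1 status too. The leaner medium isn't proven to stop overgrowth, so do this for every line. Set aside any with a fading marker and try rederiving them from purer material.

For lines that retain their markers, sequence paired treated and untreated wells, and test the genotype-by-treatment interaction with donors as the biological replicates.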